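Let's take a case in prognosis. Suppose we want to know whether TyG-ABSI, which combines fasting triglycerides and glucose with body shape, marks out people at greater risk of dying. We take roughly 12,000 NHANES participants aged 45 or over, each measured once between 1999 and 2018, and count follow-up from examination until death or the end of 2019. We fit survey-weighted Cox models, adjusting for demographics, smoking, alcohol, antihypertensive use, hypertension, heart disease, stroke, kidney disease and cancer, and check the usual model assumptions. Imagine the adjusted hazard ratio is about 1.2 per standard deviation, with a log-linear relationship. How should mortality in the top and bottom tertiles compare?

We should expect higher mortality in the top tertile. If the index is roughly normal, the outer tertiles average about 2.2 standard deviations apart, and 1.2 raised to that power is about 1.5.

We might wonder whether people already dying at examination created the association, because their illness altered the index. For that to happen, they would need both to score high and to supply a substantial share of the deaths. Yet advanced illness pushes in both directions: wasting can raise waist size relative to weight, while poor intake often lowers triglycerides and glucose. We have also adjusted for the major diagnoses, and with follow-up averaging roughly a decade, most deaths will occur years after measurement. An association driven by imminent deaths would be strong early and then fade, which our proportional hazards check should expose. Besides, our question is prognostic, and an index that partly reflects hidden illness still identifies people at risk.

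The straightforward reading holds, and we expect the top tertile's adjusted death rate to be roughly 50% higher than the bottom's.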